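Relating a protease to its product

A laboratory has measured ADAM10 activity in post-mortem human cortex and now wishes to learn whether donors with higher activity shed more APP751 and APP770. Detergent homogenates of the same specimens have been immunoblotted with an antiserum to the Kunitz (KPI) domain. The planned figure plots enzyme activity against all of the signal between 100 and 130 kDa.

This plot could mix product, substrate and another protein. The antiserum may reveal a band near 100 kDa, possibly APLP2 or immature APP, that lacks both sAPPα and sAPPβ reactivity. Since few extracts have been characterised, check by two-colour probing, and quantify only the KPI band aligned with the upper sAPPα band. That value still represents pooled APP-KPI, potentially including the uncleaved substrate, and cannot demonstrate shedding. For the intended figure, plot ADAM10 activity against the normalised upper band from a cleavage-specific sAPPα antibody.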